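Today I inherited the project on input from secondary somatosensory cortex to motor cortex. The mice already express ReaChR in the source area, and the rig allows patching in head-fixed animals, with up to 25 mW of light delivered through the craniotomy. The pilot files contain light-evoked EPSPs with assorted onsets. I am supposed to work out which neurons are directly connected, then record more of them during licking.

What catches my eye is that I have an intact brain and enough power to stimulate at 20 mW. Under those conditions, direct EPSPs should survive TTX by itself, presumably because the opsin depolarizes terminals enough for release. Copying the slice recipe would mean putting 4-AP, a convulsant, on the cortex to rescue a response that needs no rescue.

I will take baselines with 2 ms pulses in a spot about 400 µm across, then cover the surface with 1 mM TTX. That really is millimolar. The minimum dose is unknown, and a bath-style dose could leave deep cells spiking and passing on excitation. After injected current fails to fire my cell, I will replay the pulses and call it connected if the EPSP remains.

About 15 cells should let me compare pre-drug onsets between persistent and lost responses. I anticipate a boundary near 5 ms, which I can carry into drug-free licking sessions. I must hold the light constant, since dimming it delays direct responses. If the groups overlap much, I will stay with TTX.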